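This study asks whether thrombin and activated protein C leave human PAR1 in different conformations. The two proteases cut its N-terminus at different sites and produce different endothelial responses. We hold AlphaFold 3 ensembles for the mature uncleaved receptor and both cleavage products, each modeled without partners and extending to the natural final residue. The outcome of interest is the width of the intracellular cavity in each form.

The primary analysis will use new predictions lacking the C-terminal tail. That disordered region can be modeled inside the effector-binding cavity, where it is expected to encourage opening regardless of its pLDDT. Masking it during measurement would not reset the helices.

1. We will classify existing models by tail insertion and compare their widths, because the frequency and magnitude of this bias are unquantified.
2. All three inputs will share a boundary just downstream of helix 8. We will require a folded helix 8 and agreement with a neighboring boundary.
3. Each form will receive 20 seeds, yielding 100 models.
4. We will plot two-dimensional histograms of the 3.50 to 6.36 and 5.58 to 8.47 Cα distances (generic numbering), and of two ligand-pocket distances, marking experimental active and inactive references. N-terminal docking will also be scored.
5. Opening lost on truncation will implicate the tail. Persistent opening may reflect docking or training bias.

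Contrasts among the truncated forms will be reported as hypotheses for conformational sensor experiments, without equating model counts with cellular populations.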